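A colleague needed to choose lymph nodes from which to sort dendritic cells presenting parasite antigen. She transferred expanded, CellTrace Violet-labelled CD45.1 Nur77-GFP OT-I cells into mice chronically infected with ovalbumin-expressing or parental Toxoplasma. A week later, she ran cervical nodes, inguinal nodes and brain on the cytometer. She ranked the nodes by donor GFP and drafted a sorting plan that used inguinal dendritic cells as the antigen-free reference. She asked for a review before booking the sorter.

The ranking should be redone from the violet channel. A week after transfer, expanded cells can show the same GFP with or without antigen, even when dye dilution differs about fivefold. Her plan could therefore discard useful nodes.

She should gate donors on CD45.1 and set the fully diluted gate on unlabelled host CD8 cells. For each sample, F = 100 × fully diluted donors / all donors. For each node type, she should subtract mean F in parental infection from mean F in ovalbumin infection. A reproducibly positive difference, with experiment treated as a block, indicates antigen-dependent stimulation.

The reference also needs changing to the same node from parental-infected mice. Inguinal nodes can show as much dilution as cervical nodes even when little parasite DNA remains outside the brain.

Finally, divided cells may have arrived from elsewhere. Since her sort depends on location, she should first add an earlier harvest or block egress after homing. Evidence for the reporter failure is narrow, so she can reinstate GFP if it separates her two infections.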